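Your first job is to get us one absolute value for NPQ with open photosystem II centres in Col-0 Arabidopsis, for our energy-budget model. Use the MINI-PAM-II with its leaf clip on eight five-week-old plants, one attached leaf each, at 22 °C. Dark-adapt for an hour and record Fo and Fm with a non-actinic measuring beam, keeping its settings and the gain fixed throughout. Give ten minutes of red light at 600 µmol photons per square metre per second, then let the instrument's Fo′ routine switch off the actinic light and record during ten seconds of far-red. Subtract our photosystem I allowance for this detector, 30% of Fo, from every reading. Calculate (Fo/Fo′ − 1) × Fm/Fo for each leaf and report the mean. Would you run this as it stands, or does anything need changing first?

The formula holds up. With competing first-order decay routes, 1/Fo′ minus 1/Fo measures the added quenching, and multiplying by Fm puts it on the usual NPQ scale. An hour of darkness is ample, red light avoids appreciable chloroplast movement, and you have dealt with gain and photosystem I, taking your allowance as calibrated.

How accurate must the readings be for an absolute value? Your expression equals Fm/Fo′ minus Fm/Fo, a modest difference between two large numbers. A healthy raw Fm/Fo of about 5 becomes 6.7 after your subtraction, and each 1% error in raw Fo′ then shifts NPQ by roughly 0.1. Averaging eight plants won't remove an error that they all share.

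This tells me that small biases matter, but it doesn't identify one. Only experiment could identify one, and limited evidence on this instrument suggests that switching on its built-in far-red can make the measuring beam slightly brighter, with no setting changed. Fo′ is then inflated relative to Fo and Fm, and NPQ comes out too low. The size has to be measured on your unit.

I would first record an inert fluorescent standard with far-red alternately on and off, at the planned settings and geometry. Divide every leaf reading taken under far-red by the resulting on/off ratio before removing the photosystem I allowance, then run the eight plants and average as you describe. Save the full ten-second traces too, because incomplete reopening or relaxation would also raise Fo′, and any visible drift belongs in the uncertainty you give the model.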